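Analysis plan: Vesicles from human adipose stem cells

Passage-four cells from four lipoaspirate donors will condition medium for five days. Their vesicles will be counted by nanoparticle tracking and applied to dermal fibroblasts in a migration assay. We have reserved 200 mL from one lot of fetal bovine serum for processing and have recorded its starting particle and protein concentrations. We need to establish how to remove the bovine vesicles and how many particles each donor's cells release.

We will deplete the serum with polyethylene glycol (PEG), because the cells must keep growing throughout collection. Ultrafiltration at 100 kDa gives very clean serum but discards most protein and much growth factor activity. It can slow proliferation at both 5% and 10% serum without lowering viability. PEG should remove nearly as many particles while retaining about four times as much protein.

1. We will prepare sterile 50% w/v PEG 6000. For a final percentage c, stock volume = serum volume × c/(50 − c). Bringing our 200 mL to 10% therefore takes 50 mL.
2. The mixture will rest overnight at 4°C before a 30-minute spin at 1,500 × g.
3. We will discard the pellet, sterile-filter the supernatant and add it to medium at 5%. This supplies the equivalent of 4% original serum and at most 0.5% PEG.
4. After correcting for dilution, we will divide the percentage of particles removed by the percentage of protein lost, expecting roughly two. If too many particles remain, we will try 10–16% PEG and adopt the lowest level that suffices, since higher levels cost more protein.
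5. Before production, each donor's cells will be counted over five days alongside cells in an equivalent amount of untreated serum. This is the decisive check, because the recipe has little independent validation and live cells may have stopped dividing.
6. Cell-free medium will be incubated and processed exactly like the harvests. Conditioned counts minus blank counts will estimate each donor's yield, and their ratio will indicate purity. Both counts can include lipoproteins and aggregates.
7. Fibroblast assays will include the cell-free preparation and PEG alone. How residual PEG affects vesicle formation, cargo and uptake remains unknown.

Should PEG prove unacceptable, we will dilute serum to 25% and ultracentrifuge it at 120,000 × g for 18 hours. This can preserve growth but leaves more bovine background.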